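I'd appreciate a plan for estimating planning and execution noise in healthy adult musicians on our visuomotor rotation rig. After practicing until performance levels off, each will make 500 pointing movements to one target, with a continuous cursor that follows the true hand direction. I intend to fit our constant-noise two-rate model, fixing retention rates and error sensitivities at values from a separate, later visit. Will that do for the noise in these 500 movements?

Yes, it will. Constant noise becomes a problem when people are adapting, as under a 45° rotation, where residual variance rises during training. With abrupt onset, group-mean lag-one autocovariance rises as well, making planning noise the likelier source, whether it tracks the fast state or recent error.

Your cursor follows the true hand direction, and your musicians will already be at a plateau. Neither errors nor the fast state will build up. A term that scaled planning variance with the fast state's expected square would simply be another constant, so you would gain nothing by fitting it.

1. Express each movement as an angle from the target. Remove recording failures by a rule chosen beforehand, and mark them as missing so that the trial order stays intact. Subtract each person's average directional bias.

2. Fix the retention rates and error sensitivities as you propose. Steady pointing says little about two separate learning processes, so outside values help. If the later visit uses a rotation, a constant-noise fit is still adequate for obtaining those rates.

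3. Set the perturbation to zero and fit two positive quantities per person: one planning variance shared by the states, and one execution variance. Start the states from their stationary distribution, since practice precedes recording.

4. Maximize the Kalman filter likelihood, remembering that the error people see and correct includes their execution noise. You can test the code by calculating the same likelihood from the full output covariance matrix.

5. Make the ordinary checks. Look for drift from fatigue, compare observed and predicted variance and lag-one autocovariance, and refit with the fixed rates moved across their plausible ranges to see how much the answers depend on them.

Go ahead with your constant-noise model, and report the two variances as estimates for practiced, steady pointing.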